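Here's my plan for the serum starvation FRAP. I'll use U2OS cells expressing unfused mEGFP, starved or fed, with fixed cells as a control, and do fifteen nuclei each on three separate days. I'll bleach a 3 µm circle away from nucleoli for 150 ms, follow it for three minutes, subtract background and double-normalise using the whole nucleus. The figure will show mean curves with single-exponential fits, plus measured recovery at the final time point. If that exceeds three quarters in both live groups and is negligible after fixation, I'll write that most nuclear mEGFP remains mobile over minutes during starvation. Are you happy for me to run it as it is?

Free mEGFP crosses a 3 µm spot in tens of milliseconds, so a good deal will exchange during your 150 ms bleach. The live dip will be shallow, and the exponential rate won't be a clean measure of diffusion. Your claim rests on the endpoint, however. Anything immobile stays in the spot for the full bleach and should leave a lasting hole, so missing the early recovery shouldn't conceal a large bound pool. The fixed cells will show that the pulse really does bleach stationary protein.

Could the spot brighten without movement? GFP can return from reversible dark states, but that is unlikely to account for recovery above three quarters, and negligible recovery after fixation would argue further against it, even allowing for somewhat altered photophysics. New synthesis and maturation are too slow to contribute much in three minutes. Some mEGFP will enter from the cytoplasm, but it raises the whole-nucleus reference too and wouldn't selectively erase a hole in a dominant immobile pool.

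Conversely, mobile protein might look trapped because the bleach and subsequent imaging remove part of the nuclear fluorescence. Double normalisation corrects for that loss. Starvation could change expression or nuclear size, but each nucleus is scaled to itself, and modest drift matters little in fairly uniform nucleoplasm away from nucleoli. Brief binding or a change in viscosity could go undetected, yet neither would contradict mobility over minutes. Fifteen nuclei per group on three days is reasonable for a threshold this broad.

Yes, I'm happy for you to run it as it is. I fully expect high recovery in both live groups, and if your criteria are met, the sentence you propose is supported.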